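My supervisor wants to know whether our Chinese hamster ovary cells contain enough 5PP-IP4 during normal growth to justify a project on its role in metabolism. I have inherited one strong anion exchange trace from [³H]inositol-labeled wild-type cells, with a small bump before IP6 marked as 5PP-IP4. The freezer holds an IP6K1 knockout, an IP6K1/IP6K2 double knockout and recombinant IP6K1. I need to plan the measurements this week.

Position alone cannot tell me how much of that bump is 5PP-IP4, because another species may co-elute. Nor should I write it off because pyrophosphates turn over quickly. It can be largely IP6K-dependent in untreated cells, so I need to see how much disappears without the kinases.

1. I will use the double knockout and confirm that IP6K3, IP7 and IP8 are undetectable. The single knockout still has IP6K2.
2. I will label it alongside wild type for about five days in inositol-free medium with dialyzed serum, then extract with cold 1 M perchloric acid, keeping the lipid fraction for counting.
3. I will make two standards with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 with an ATP-regenerating system gives 5PP-IP4, while labeled IP6 with ADP gives I(2,3,4,5,6)P5.
4. I will collect fractions finely enough to integrate those positions separately. This is the step I cannot compromise on. The earlier peak, I(2,3,4,5,6)P5 or its mirror image I(1,2,4,5,6)P5, can grow in the knockout and conceal the loss next door if they are pooled.
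5. I will divide each peak by lipid counts and then by the matching wild-type value, in at least three experiments.
6. Calling that ratio R at the 5PP-IP4 position, I will estimate the IP6K-dependent share as 1 − R. This assumes a constant contaminant, and any rise in it would make my estimate low.

A large drop that stops above baseline would make sense, and I would list what remains as unidentified. Digestion with a DIPP phosphatase could test whether it contains a pyrophosphate.

The expected pattern comes from a single pyrophosphate-rich human line and one separation method. Our hamster cells may show a smaller drop, and our gradient may behave differently, so my recommendation will wait for our own ratio.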